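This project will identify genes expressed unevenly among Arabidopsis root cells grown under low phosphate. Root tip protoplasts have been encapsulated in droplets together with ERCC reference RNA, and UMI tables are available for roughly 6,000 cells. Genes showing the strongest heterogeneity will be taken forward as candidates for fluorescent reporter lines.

These counts arise as each droplet samples a small share of its transcripts, giving nearly Poisson noise at a given depth. ERCC molecules can scatter considerably more, so fitting their dispersion would cost us candidates.

We will therefore exclude them before computing totals N for the n protoplasts. Each gene's counts k will yield M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Candidates will be ranked by V/M against an unfitted baseline of one. Because support across laboratories is mixed, we will verify that low-abundance genes cluster around that value.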